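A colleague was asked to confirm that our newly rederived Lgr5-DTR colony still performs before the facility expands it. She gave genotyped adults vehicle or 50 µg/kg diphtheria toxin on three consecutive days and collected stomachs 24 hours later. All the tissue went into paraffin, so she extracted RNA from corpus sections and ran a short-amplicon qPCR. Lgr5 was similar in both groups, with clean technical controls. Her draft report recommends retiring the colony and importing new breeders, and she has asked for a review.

Most people would first repeat the qPCR with fresh tissue, or try in situ hybridization in case the paraffin RNA was at fault. Neither would settle whether this colony works, because an accurate Lgr5 measurement can show no decrease after nearly all chief cells have died.

The likely reason is that the stroma responds to their loss by making more Rspo3, which boosts Wnt signaling and induces Lgr5 in surviving gland and isthmus cells. Over three days of injections, these new transcripts can fully replace those that were lost. Her result is therefore compatible with an excellent ablation.

The recommendation should wait until she has counted chief cells. Her existing blocks are well timed, since they were collected before markers begin to return around day three.

1. Cut matched corpus regions so that glands are sectioned vertically from surface to base.
2. Label gastric intrinsic factor (GIF) by immunofluorescence, together with GSII lectin and Ki67.
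3. Tally GIF+ cells per gland. Note GIF+GSII+ cells separately, as they may be in transition or regenerating.
4. Express depletion for each mouse as 1 − (its GIF+ cells per gland ÷ the vehicle group's mean).
5. Accept the colony if basal GIF+ cells are almost eliminated in treated mice and preserved in controls. Depletion of 80–90% is an unvalidated starting point, and this cohort can serve as the pilot for setting a cutoff.
6. Examine a histological stain to establish that the cells are physically gone, and check for more Ki67 in adjacent survivors. The leftover RNA should show reduced Gif and increased Rspo3.

An intact GIF+ compartment would be a real reason to suspect failure.

The evidence behind this Lgr5 behavior is modest, and not every lab sees it. She should record Lgr5 beside the GIF count for each animal, so that future users know how the two relate in this colony.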